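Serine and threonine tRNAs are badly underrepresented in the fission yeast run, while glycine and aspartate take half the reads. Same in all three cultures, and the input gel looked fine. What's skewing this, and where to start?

Reverse transcription bias is likeliest. Fission yeast serine and threonine tRNAs carry m3C32 and other obstacles, while glycine and aspartate tRNAs are comparatively easy to copy. Start with coverage plots, including discarded short reads.

1. If reads stop near positions 32 to 37, use TGIRT or Induro in low salt at 42 °C overnight, or pretreat with AlkB. ProtoScript II (supplied buffer, 1 mM dNTPs, 42 °C) also reads through m3C32, though it may still stall at other modifications.
2. If the missing reads are unmapped or multimapped, realign with a modification-aware pipeline such as mim-tRNAseq.
3. If serine is worst affected, widen your gel cut to about 60 to 100 nt, since its long variable arm adds length.

Should none fit, suspect ligation bias and check deacylation (pH 9, 37 °C, 45 minutes). A northern for serine and glycine tRNAs before and after size selection will reveal physical losses.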